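A marker is known to be exclusive only among the cells someone has examined. Today's reading gave me an example. SMI-32, an antibody used to recognise pyramidal neurons, also stains some probable interneurons in macaque cortex, so their receptors can be assigned to the wrong class. Antibody controls miss this because the binding is genuine. It takes independent evidence of identity.

Next, the protocol awaiting my approval.

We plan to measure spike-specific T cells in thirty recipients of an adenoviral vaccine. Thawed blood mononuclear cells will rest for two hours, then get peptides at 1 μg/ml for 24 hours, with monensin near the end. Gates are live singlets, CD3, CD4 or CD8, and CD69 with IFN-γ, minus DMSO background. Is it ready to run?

I see another case of real staining being treated as proof of identity, which overcounts whenever a second population shares it. For SMI-32 read IFN-γ, and for interneurons read lymphocytes responding to their neighbours. I would report too much memory, especially among CD8 cells, where most mucosal-associated invariant T (MAIT) cells fall.

So it needs revising. Given 24 hours, IFN-γ from peptide-specific cells draws in MAIT, γδ and NK cells, which can make up most IFN-γ+ events. They are CD69+ as well, and nothing provokes them in DMSO, so subtraction leaves them in. My CD3 gate handles NK cells. I'll add antibodies to remove TCRγδ+ and Vα7.2+CD161-high cells ahead of CD4 and CD8, and confirm that MAIT frequency is similar in peptide and control wells.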